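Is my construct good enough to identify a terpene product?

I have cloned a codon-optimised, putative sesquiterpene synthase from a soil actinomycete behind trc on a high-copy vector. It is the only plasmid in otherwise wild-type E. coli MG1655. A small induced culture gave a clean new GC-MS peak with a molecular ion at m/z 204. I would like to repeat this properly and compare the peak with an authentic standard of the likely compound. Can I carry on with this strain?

Best answer: Yes, keep the strain.

A trc construct deserves suspicion when an introduced mevalonate pathway is delivering lots of farnesyl diphosphate (FPP). The synthase can then fall behind despite codon optimisation, and the leftover FPP inhibits mevalonate kinase. For such a strain, I would put the synthase under T7 in a DE3 host and express the upstream genes moderately.

But your synthase vector is the only addition to a wild-type cell. Its FPP comes from the modest output of the native MEP pathway, and there is no mevalonate kinase to inhibit. You already have a readable peak, so go ahead with a normal identification.

1. Start three cultures from separate colonies, along with empty-vector controls and a flask of uninoculated medium.
2. Grow them to mid-log phase and induce with IPTG, using the medium, dose and temperature that gave your first peak.
3. Collect the product as you did before, treating every flask alike. Sesquiterpenes are volatile, so cap the vials promptly and avoid taking extracts to dryness.
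4. Run the samples, a solvent blank, your standard and an n-alkane series with the same GC-MS programme.
5. Confirm that the peak appears in every synthase culture and in none of the controls.
6. Compare its retention index and mass spectrum with those of the standard. Then co-inject the two and look for a single symmetrical peak.
7. Repeat the match on a column of different polarity, because sesquiterpene isomers often have very similar spectra. Assigning the enantiomer would also take a chiral column and suitable standards.

If everything agrees, report the identification. Nothing in this job calls for recloning.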